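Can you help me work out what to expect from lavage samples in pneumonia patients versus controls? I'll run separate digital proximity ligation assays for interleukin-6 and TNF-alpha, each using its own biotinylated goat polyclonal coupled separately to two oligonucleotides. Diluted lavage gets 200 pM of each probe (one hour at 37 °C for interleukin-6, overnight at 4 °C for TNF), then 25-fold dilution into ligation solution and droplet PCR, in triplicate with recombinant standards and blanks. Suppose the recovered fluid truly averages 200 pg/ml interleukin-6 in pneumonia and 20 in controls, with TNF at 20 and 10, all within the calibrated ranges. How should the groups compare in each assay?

I first wonder whether the polyclonals could recognise other cytokines, which would be more plentiful in pneumonia and absent from the standards. Signal requires two probes on the same molecule or complex, though, and weak cross-reactive binding at 200 pM should rarely achieve that. I would not expect it to rival even the 10 pg/ml TNF difference.

Next I consider whether inflamed lavage, with its extra protein, mucus and soluble receptors, could give lower recovery than control fluid. That error would not cancel between groups, but it would have to halve recovery to erase the TNF difference and cut it tenfold for interleukin-6. With diluted lavage, antibodies against several epitopes and another 25-fold dilution before ligation, that seems unlikely. The different incubation conditions are accounted for by each assay's own standards.

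I therefore expect pneumonia samples to read about tenfold higher for interleukin-6, near 200 versus 20 pg/ml, and about twofold higher for TNF, near 20 versus 10, after calibration and dilution correction. Raw droplet ratios will probably be smaller because they include background ligation, and the TNF difference will be harder to distinguish from variation between patients.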